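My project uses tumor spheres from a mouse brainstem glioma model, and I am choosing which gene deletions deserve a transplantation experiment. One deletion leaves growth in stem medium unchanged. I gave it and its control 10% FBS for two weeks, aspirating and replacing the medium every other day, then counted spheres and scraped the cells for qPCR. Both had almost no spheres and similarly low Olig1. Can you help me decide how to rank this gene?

Your aspirator removed anything floating, and the experiment ended before new spheres were likely to appear. You therefore compared attached cells, among which controls can shut down the target and resemble the deletion. Leave the gene unranked for now.

Restart from serum-naive cultures at one million dissociated cells per uncoated T25, in DMEM/F-12 plus 10% FBS with no B27 or growth factors. Keep a stem-medium set too. One sensible feeding scheme is to withdraw half the medium twice weekly, spin it gently and return the pellet in fresh medium. Do not passage, and persist through the wave of death.

At four to five weeks, average the floating spheres over ten random fields and scale by the ratio of flask area to field area. Do this in three independent runs. At week 10, assay target protein, Olig1 and Fn1 in floating and attached cells separately.

This behavior is known mainly from a little work in H3K27M lines and may not carry over to your model. Pilot your controls first, and choose another readout if months pass without spheres.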